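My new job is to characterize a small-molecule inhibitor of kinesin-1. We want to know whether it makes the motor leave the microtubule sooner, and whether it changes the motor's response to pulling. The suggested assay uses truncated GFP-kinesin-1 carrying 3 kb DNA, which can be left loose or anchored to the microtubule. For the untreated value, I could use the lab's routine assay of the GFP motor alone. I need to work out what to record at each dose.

That untreated value would differ from my treated samples in both drug and cargo. For at least one truncated kinesin-1, a loose 3 kb DNA makes runs last about 1.5 times as long. The size is shaky, and sampling or scoring may contribute. Still, at that size, a drug that cut durations by a third would seem to do nothing.

1. I will put Cy5 on the DNA and leave some motors uncoupled, so both kinds appear in the same two-color movies.
2. I will expect DNA-carrying runs to last 1.5 times the bare duration, and choose illumination, movie length and microtubules that could capture twice the bare mean. Otherwise I could clip the longer runs.
3. I will record about three independent chambers for the solvent control and for each dose, scoring runs with and without Cy5 separately.
4. I will apply one minimum duration to both groups. For exponential durations with observed endings, the fitted mean is the average of the retained durations minus that minimum. Runs that reach the end of the track or movie need a censored fit.
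5. I will bootstrap the ratio of the DNA-carrying mean to the bare mean, collecting more runs if the interval is wide. A narrow interval around 1 permits one reference. A ratio clearly above 1 means keeping both and planning with my own figure.
6. I will calculate drug effects like for like, dividing treated by untreated means within each group. I cannot assume the DNA's effect is constant across doses.
7. I will measure anchored stalls directly, because the loose-DNA factor does not transfer to them. Kinesin-1 stalls can last around three times as long as bare runs but only twice as long as loose-DNA runs, and the better zero-load choice remains an open question.

Unless the two groups match, my report will show two dose-response curves and give each dose's stall duration relative to both references at that dose.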